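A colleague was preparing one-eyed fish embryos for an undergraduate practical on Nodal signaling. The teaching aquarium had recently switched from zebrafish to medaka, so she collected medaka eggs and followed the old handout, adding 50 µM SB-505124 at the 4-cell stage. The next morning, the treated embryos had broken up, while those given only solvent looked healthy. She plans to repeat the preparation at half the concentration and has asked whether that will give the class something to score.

Halving the concentration leaves the likely problem in place. Zebrafish tolerate SB-505124 during cleavage, but medaka exposed before the blastula stage have been reported to disintegrate. She should keep the eggs drug-free at 28 °C until they look like blastulae, about 6–8 hours after fertilization, then add just 7.5 µM and leave it in. By late segmentation, students should see intact embryos with missing somites, severe nervous system defects and often a single eye. The evidence comes from one strain, so she should rehearse alongside solvent controls before the class.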